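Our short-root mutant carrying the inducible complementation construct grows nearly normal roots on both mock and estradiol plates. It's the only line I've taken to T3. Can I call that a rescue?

Not yet. It may well be rescue by leaky expression, since a little product is enough for many genes, but one line with no estradiol dependence can't establish that.

- Genotype the long-rooted seedlings first, using an assay that distinguishes the native locus from the transgene. This confirms they are homozygous mutants and excludes a seed mix-up or outcross.
- Sow the line beside the untransformed mutant and wild type on plain, fresh mock and 5 µM estradiol plates, and measure about 20 roots each at seven days. If the mutant also grows well, your conditions are masking the defect, so check sucrose and light. If your line is short only on plain plates, suspect the solvent or estradiol contamination.
- Check transgene RNA in uninduced roots. Detectable expression supports leakage.
- Go back to other independent lines now, as T2 seed is good enough. Long roots in carriers and short roots in their transgene-free siblings are strong evidence for complementation.

If two or three lines show that pattern, you can report complementation independent of inducer. To claim inducible rescue, you need a line that stays short on mock and lengthens on estradiol, which may mean screening ten or more families. If you have no other lines, backcross this one to the mutant and test cosegregation in the F2 while you retransform.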